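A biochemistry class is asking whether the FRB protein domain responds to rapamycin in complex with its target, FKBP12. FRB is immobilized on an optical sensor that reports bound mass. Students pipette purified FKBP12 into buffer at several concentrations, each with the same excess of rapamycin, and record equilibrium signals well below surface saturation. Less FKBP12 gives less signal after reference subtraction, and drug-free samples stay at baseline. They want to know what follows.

With saturating drug, complex concentration approximately equals total target T. Below surface saturation, the signal is therefore S ≈ kT.

In healthy-looking cells, overproducing a target-consuming enzyme can also halve the gain k. One then needs a drug-specific shift in half-maximal dose, perhaps best sought by accumulating target. That remedy has a mixed record across labs and needs checking with control drugs.

Here T is set by pipette, with no enzyme or metabolism to alter k. Plot S against T, fit a line and check the residuals. The weaker signal can be read directly as target dependence.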